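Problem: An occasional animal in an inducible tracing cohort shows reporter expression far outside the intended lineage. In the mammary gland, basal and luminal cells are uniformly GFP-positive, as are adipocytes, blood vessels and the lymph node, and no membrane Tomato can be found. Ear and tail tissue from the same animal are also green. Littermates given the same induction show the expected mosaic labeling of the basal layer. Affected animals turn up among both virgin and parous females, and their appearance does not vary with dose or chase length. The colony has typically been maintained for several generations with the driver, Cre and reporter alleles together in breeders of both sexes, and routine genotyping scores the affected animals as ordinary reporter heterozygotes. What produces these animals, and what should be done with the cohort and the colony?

These animals almost certainly inherited a reporter that had already recombined in a parent's germline. When Cre and mTmG share a breeder, occasional Cre activity in germ cells removes the Tomato cassette, and offspring receiving that allele are green everywhere regardless of induction. Recombination in the zygote, including from maternally deposited Cre, looks the same. Ordinary somatic leak would leave some red cells. Routine genotyping misses the change because its primers do not distinguish intact from recombined reporter.

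To confirm it, run a PCR specific for the recombined allele on ear DNA. Alternatively, cross an affected animal to wild type, which should give about half green pups, including ones without Cre.

For the cohort and colony, I would do the following:

1. Exclude the affected animals, since they carry no lineage information, and report the number and criterion.
2. Check ear or tail tissue from the rest. Littermates with red stroma and the expected basal mosaic remain usable. A basal keratin driver can also label epidermis, so judge by loss of Tomato throughout the tissue.
3. Trace affected animals to their parents and retire those pairs, along with any green breeders. A parent can have a red ear and still produce recombined gametes.
4. Maintain the driver and Cre separately from the reporter, and combine them only in the experimental cross. Males carrying the driver and Cre crossed to homozygous reporter females are the usual choice, which also avoids maternal Cre carryover. Do not breed from the experimental offspring.
5. Rebuild the reporter stock from Cre-negative animals verified as red with no green, or buy fresh stock if the pedigree is uncertain.
6. Screen every pup before induction, and keep uninduced controls in each cohort to catch mosaic leak. Looking at the fresh genotyping punch under a fluorescence microscope takes seconds and can save months of chase on an unusable mouse.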